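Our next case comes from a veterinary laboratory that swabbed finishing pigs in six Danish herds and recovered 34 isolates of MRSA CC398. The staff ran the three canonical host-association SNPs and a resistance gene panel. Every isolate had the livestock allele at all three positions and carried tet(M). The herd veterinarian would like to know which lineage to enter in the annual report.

Enter them as classic livestock-associated CC398. These SNPs can mislead when a "human" result is taken as proof of human origin, particularly in China, where a separate animal-adapted clade gives that result. Recognising that clade takes a tree containing regional animal genomes. But look at what we have here. Every isolate gave the livestock result, which positively identifies the lineage the assay was designed to find. That lineage predominates in European pigs, and tet(M) agrees with the call. The usual reading stands, and the report needs no further sequencing.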